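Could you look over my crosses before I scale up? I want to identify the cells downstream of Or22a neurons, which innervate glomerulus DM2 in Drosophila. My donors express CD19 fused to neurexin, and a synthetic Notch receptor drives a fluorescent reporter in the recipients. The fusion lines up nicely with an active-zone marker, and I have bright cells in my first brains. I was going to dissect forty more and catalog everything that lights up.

Test the ligand before cataloging. Despite active-zone enrichment, neurexin fusions can label other glomeruli's projection neurons, probably through nonsynaptic contacts, so staining cannot establish specificity. Cross in synaptobrevin and syndecan fusions, which are better starting choices, alongside yours. Restrict the receptor to projection neurons across many glomeruli and use a membrane-bound reporter. Count labeled uniglomerular cells whose dendrites lie outside DM2, scoring multiglomerular cells separately. Reject any ligand whose count exceeds that of flies lacking the donor driver. Results differ between labs, so make the two replacements pass this check too.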